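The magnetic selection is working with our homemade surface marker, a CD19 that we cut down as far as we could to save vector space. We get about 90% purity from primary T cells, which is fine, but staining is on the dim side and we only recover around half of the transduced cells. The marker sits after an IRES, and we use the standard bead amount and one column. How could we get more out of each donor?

Dim cells are probably escaping the column, so I'd raise surface CD19. Check the flow-through for your transgene or vector copies to confirm.

- The IRES is the likeliest limit. A 2A peptide usually gives more marker and saves about 500 bases, provided your upstream protein tolerates the leftover residues.
- If you cut right at the transmembrane helix, restore 10 to 20 native cytoplasmic residues, whose positive charges help anchoring and surface delivery. Strong intracellular but weak surface staining points here, or to misfolding if you trimmed the ectodomain.

With your current vector, try twice the beads and run the flow-through over a fresh column, accepting slightly lower purity. Select while cells are still activated, around four days after transduction, and stain with a clone the beads don't block.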